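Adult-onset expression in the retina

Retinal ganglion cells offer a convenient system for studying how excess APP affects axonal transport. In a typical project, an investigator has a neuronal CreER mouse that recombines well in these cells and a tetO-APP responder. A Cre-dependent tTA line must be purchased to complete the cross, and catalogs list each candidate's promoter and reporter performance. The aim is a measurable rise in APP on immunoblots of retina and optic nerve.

Begin with ROSA-LNL-tTA, because the closest complete crosses favor it. In forebrain, with neuronal CreER and tetO-APP, it yields about two to three times endogenous APP, while ztTA can yield no transgene despite its stronger promoter and better reporter record. One failed step silences the whole system. This evidence is limited and may not transfer to retina, so allow for zero expression with either line. Before expanding the colony, blot retinas from a few induced triple transgenics with human-specific 6E10, alongside untreated triples, nontransgenic tissue and a positive lysate.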